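When does a negative result become believable? Bacteriologists sort Campylobacter fetus isolates by whether they make hydrogen sulfide, which darkens a test strip. A pale strip on day three seems decisive, but slow producers may not darken it until day five, and so receive the wrong label.

Cell biologists can be fooled within an hour. The drug MG132 halts some human cells when added as their chromosomes part, while fly cells carry on. Those need a 30–60 minute head start, probably for uptake. Each negative comes from keeping somebody else's time. That brings me to your proposal.

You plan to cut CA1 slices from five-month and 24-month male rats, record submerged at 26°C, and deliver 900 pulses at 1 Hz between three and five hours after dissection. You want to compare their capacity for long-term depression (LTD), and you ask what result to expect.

You too would be scoring a possibly sluggish group just once, early, when unfinished and absent look alike. Your aged slices are the pale strips, and their time since dissection is the fly cells' head start. Expect about 25% depression in adults and about 10% in aged slices, which would tempt you to announce a major loss.

The size of that gap depends on the hour. Slices gain the ability to express 1 Hz LTD gradually, old ones more gradually, and nobody has established why. By 5–7 hours, expect roughly 30% and 25%. You cannot simply reread a slice as you would a strip, so keep fresh ones at 28–30°C and start their trains in that later window. Balance the times between ages, and show me that both curves have levelled before you compare them.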